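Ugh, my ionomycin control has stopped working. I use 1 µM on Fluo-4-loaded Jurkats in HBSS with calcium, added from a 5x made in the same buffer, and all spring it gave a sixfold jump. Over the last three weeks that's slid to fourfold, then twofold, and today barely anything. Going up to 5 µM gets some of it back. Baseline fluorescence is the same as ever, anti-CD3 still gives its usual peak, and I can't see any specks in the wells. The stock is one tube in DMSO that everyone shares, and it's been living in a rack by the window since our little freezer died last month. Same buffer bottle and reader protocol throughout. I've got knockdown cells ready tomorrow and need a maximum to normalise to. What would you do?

I'd replace the ionomycin, which has almost certainly degraded after a month warm and in daylight. The partial rescue at 5 µM fits, and normal anti-CD3 peaks clear your cells, dye and reader.

- Get a new vial or borrow a properly frozen aliquot today. Labs doing PMA/ionomycin stimulations will have some, but avoid the premixed cocktail.
- Make it 1 mM in dry DMSO and store single-use aliquots in the dark at −20 °C.
- Compare old and new at 1 and 5 µM on spare Jurkats before loading the knockdowns. Getting sixfold back confirms it. Use a dose on the plateau, and make the 5x just before use.

If you can't get any in time, A23187 at about 10 µM works with Fluo-4. Failing that, finish each well with digitonin, starting around 20 to 50 µM, to let calcium saturate the dye. Test it first, because dye leaks out and the maximum won't be comparable with your spring values. You can also report anti-CD3 responses as ΔF/F0 against control cells on the same plate.

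Don't normalise to a bigger dose of the old tube, as it may not saturate. Also compare raw maxima between knockdown and control, since responses to low ionomycin doses partly depend on store-operated entry, which your knockdown could affect.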